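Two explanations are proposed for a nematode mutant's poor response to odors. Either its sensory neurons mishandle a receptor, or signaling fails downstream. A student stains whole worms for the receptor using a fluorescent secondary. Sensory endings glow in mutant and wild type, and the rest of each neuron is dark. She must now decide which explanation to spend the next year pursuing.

1. What is the usual inference, and why is it unsafe?

Matching images would ordinarily send her toward signaling. Yet faulty transport can still label endings, and cell bodies that are blank in wild type cannot reveal depletion. Receptor handling has not been excluded.

2. What should she do before choosing?

She should amplify the faint pool. After primary, she washes, postfixes and reblocks. Washing between reagents, she uses 1:250 biotinylated secondary overnight at 4°C, premixed avidin and biotinylated peroxidase (each 1:100, without azide) for 25 minutes, and 1:50 fluorescent tyramide for 20 minutes. Cold Tris-saline-Tween ends development. She first establishes visible wild-type cell bodies without a reaction plateau, then treats both strains identically, including receptor-deficient and no-primary controls.

3. Which result would redirect her project?

A specific cell-body difference would justify investigating receptor abundance or transport, although nonlinear amplification cannot give a fold change. Evidence for the method is limited, so she should compare it with a parallel conjugated stain, which also serves for scoring endings.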